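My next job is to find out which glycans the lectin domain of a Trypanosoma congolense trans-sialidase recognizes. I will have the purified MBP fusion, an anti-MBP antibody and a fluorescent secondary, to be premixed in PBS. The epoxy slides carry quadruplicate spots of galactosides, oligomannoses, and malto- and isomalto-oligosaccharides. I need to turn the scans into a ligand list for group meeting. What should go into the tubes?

I have two sugar-binding proteins in one chain, and this slide offers ligands for the tag. My reflex would be 10 mM maltose, but in this format that leaves MBP signal on maltotriose and the longer maltodextrins. I could end up presenting those as lectin ligands.

So I need 10 mM maltotriose, which clears the tag signals, probably through its roughly sixfold tighter binding. A trypanosome lectin domain still binds galactose- and mannose-containing glycans in its presence, which suits my panel.

I will add it to PBS at pH 7.4 with 0.1% BSA, and give the fusion and antibodies 15 minutes on ice in that buffer before loading. The washes must contain competitor as well. Nobody has settled the best recipe, so I will go with 1 mM maltotriose.

I also need two tubes of MBP alone, matched for molarity and antibodies, one with maltotriose and one without. The maltodextrins should light up only without it, and I will drop any that persist. My list will contain the glycans positive in all four spots and negative with blocked MBP.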